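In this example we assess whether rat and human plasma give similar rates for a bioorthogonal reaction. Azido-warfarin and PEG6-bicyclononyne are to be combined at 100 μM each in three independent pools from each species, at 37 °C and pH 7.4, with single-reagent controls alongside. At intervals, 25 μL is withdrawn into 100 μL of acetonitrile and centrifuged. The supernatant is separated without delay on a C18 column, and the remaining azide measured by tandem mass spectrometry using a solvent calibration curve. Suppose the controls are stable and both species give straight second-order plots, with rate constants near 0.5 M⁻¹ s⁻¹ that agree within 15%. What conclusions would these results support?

Let's follow the azide from plasma to detector. In plasma, much of it probably sits on albumin, where it may react more slowly than when free. That is part of the behaviour we are comparing, so our constants describe total drug in whole plasma. It could also be reduced or degraded, and the alkyne could be consumed by thiols, but stable controls and straight second-order plots argue against substantial side losses.

Next we add acetonitrile. Could bound drug leave with the pellet? Warfarin binding is noncovalent, and four volumes of acetonitrile denature albumin and release the drug, so recovery should be high. Dilution also slows the reaction about fivefold, solvent effects aside. With an initial half-life of about 5.6 hours, a few minutes of handling adds almost nothing.

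Finally, we read a plasma extract against solvent standards, so ion suppression could scale the concentrations. Recovering 90% of the signal would inflate the fitted constant by about 11% while leaving the plot straight. However, hiding a twofold species difference would require a nearly twofold compensating difference in response. That is unlikely after dilution and chromatography, and our time-zero samples would reveal it by departing from 100 μM.

We can therefore conclude that the reaction proceeds at similar apparent rates, about 0.5 M⁻¹ s⁻¹, in rat and human plasma under these conditions. Rat plasma is a reasonable stand-in for human plasma here. Whether capture is fast enough in an animal depends separately on concentrations, distribution and clearance.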